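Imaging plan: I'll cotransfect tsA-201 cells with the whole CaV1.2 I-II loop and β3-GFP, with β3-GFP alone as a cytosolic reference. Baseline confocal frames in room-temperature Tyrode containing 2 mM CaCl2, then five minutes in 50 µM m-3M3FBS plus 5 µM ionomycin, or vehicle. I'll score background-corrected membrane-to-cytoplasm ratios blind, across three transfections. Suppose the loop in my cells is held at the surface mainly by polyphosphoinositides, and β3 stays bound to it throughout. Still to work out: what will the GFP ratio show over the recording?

Because β3 stays bound, GFP reports the loop's location. Ionomycin in 2 mM calcium strongly drives phospholipase C, depleting PI(4,5)P2 and drawing down PI4P, so the complex should lose its anchor.

A false negative could arise if depletion were too slow at room temperature, which neither vehicle nor β3-GFP alone would reveal. That would be a fair concern with m-3M3FBS alone, but 5 µM ionomycin with external calcium should cause substantial hydrolysis within a few minutes.

A misleading fall could arise if calcium-induced rounding or blebbing moved the membrane out of a fixed measurement region, while vehicle cells stayed still. Some shape change is likely, but tracing the edge in each frame largely removes the error, and movement alone would not brighten the cytoplasm as release does.

The GFP ratio should therefore start well above the β3-GFP-only reference and fall towards it over the five minutes, as the rim fades and the cytoplasm brightens. It should approach roughly 1, depending on how the edge is sampled, possibly with some residual enrichment. Vehicle cells should stay high and the reference should stay low. Recovery is not expected while the drugs remain.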